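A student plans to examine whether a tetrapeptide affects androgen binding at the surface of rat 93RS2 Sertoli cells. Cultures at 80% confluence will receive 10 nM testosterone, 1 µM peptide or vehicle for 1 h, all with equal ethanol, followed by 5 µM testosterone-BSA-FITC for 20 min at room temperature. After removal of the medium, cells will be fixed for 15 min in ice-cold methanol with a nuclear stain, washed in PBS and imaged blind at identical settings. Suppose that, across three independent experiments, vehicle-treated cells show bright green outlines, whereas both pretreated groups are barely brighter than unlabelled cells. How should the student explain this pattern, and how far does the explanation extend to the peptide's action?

Coupling testosterone to BSA largely keeps it outside living cells during a short incubation, so green outlines indicate surface binding. The conjugate could stick through its albumin or fluorescein, but that would have to account for most of the signal to mislead. Free testosterone removes nearly all of it, making such sticking a minor contributor. BSA-FITC alone would confirm this.

A more substantial question is how 10 nM testosterone blocks a 500-fold excess of conjugate. Nominal concentrations overstate the probe's advantage, because tethered steroid can bind much more weakly, and the free hormone has an hour's head start. Occupancy is therefore plausible, provided dissociation is slow over the 20 minutes at room temperature or the probe competes poorly. The pretreatment could instead cause internalisation of the sites, although nearly all would have to leave the surface and stay away. Repeating pretreatment and labelling at 4 °C would distinguish these mechanisms.

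The student should conclude that the cells carry testosterone-sensitive surface binding sites and that the peptide prevents their labelling, most simply by occupying the same or an overlapping site. The images cannot exclude allosteric inhibition or receptor removal, and they do not identify the receptor, for which knockdown of a candidate such as ZIP9 would be needed. Nor do single concentrations give relative affinities. Above all, an agonist and an antagonist would both dim the outlines, so establishing whether the peptide mimics or blocks testosterone requires a signalling assay with peptide alone and together with hormone.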